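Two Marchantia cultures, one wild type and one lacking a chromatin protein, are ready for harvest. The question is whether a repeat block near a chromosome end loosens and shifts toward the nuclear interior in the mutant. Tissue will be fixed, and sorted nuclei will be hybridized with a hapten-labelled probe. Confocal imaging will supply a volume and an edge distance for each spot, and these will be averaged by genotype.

Only detected loci contribute measurements. Averages therefore represent each genotype reliably only when few nuclei are missed. Formaldehyde can eliminate a mutant's repeat signal while sparing wild type, so fixation must be chosen using both.

It follows that you should begin low, at 0.1%, and calculate detection as signal-positive intact nuclei / all intact nuclei. Because that dose is provisional beyond one repeat in NMCP mutants, also test 0.3% and 1% at equal time and temperature. Compare averages at one dose giving undamaged nuclei and similarly high detection, and report both rates.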